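A plant physiologist would naturally assume that measuring flashes are harmless, since they add so little light. In cold, bright conditions, however, flashing more than hourly can depress photosynthesis, possibly by overloading it while repair is slow.

An eye researcher might likewise trust an anaesthetic, yet urethane slows the spontaneous rhythm of degenerating mouse retina by an unknown route. Routine aids to measurement can be treatments in themselves.

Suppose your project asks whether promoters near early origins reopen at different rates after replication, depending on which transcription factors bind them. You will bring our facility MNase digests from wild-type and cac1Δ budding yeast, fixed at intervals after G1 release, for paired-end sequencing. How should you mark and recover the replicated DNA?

Your marker goes in while cells are copying their chromosomes, so it has the opportunity to disturb them. Most users would choose EdU. Think of it as the flashes, and of cac1Δ as the chilled plant. At 50 μM, which wild type tolerates, it can provoke the mutant's checkpoint and seriously hold up S phase. The reason is unknown, but you could misread that lag as late promoter reopening despite treating both strains identically.

As with urethane, we advise replacing the agent, because lower doses are unvalidated. Grow both strains with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. Give alpha factor for 90 minutes, continue it for 60 in light medium, and release without EdU. We will separate each digest on CsCl and sequence the replicated heavy-light and unreplicated heavy-heavy fractions.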